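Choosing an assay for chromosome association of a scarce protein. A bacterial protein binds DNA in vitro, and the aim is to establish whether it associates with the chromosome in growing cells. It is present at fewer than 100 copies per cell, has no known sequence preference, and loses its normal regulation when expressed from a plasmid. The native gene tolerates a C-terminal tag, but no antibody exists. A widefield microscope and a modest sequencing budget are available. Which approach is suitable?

Single-molecule tracking of a fusion at the native locus is the best fit. Bound molecules are nearly stationary while free ones diffuse, so it measures association in living cells without requiring a preferred binding site. Low copy number helps by keeping molecules separate. The microscope needs laser excitation, a 100x objective of NA 1.4 or higher, and an EMCCD or good sCMOS camera.

- Add a C-terminal HaloTag, confirm function, and check on a fluorescent gel that the fusion is intact, because free tag inflates the mobile fraction.
- Grow cells in minimal medium to OD600 0.2 to 0.4. Label for 20 to 30 minutes with JF549 ligand, titrating from about 5 nM until only one or two molecules are visible per cell. Wash three or four times and mount on agarose made with medium.
- Record at 10 to 20 ms per frame, collecting a few thousand tracks from each of three cultures. Fit the displacement distribution, for example with Spot-On, to estimate the bound fraction.
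- Include dye-treated untagged cells for background, free HaloTag from the same promoter for mobility and fixed cells to define immobility.
- Test a DNA-binding mutant if possible, since immobility alone does not prove DNA binding. Otherwise, compact the nucleoids with chloramphenicol and check that the slow molecules follow them.

Very brief binding may appear as slowed diffusion rather than a stationary population, which makes the mutant comparison especially useful.

If the microscope has only a lamp or LED, try an mNeonGreen fusion with exposures of 0.5 to 1 second, which blur moving molecules and can reveal stably bound ones. Free fluorescent protein can also give faint, apparently immobile spots, though not in every lab. Check with mNeonGreen alone under the gene's own expression signals, and count only an excess over that as binding. If the signal is too weak, use a single-molecule facility.

ChIP-seq with a native 3xFLAG tag and commercial antibody is better if the question becomes where the protein binds. It needs input and untagged controls, and is a poor first test because a scarce, evenly distributed protein may give no peaks even when fully bound.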